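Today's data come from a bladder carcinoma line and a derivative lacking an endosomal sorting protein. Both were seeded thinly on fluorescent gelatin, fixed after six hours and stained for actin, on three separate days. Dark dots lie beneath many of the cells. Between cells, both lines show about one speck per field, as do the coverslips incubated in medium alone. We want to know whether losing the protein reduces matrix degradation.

Before choosing a readout, ask where the damage lies. Cells can release protease, sometimes on vesicles, that digests gelatin well away from them. A trafficking mutation can change that distant activity much more than the activity underneath. When that happens, we count the two separately, divide distant spots by cell-free area, and track cells on gelatin to check for footprints.

Here, though, the open gelatin has no more specks than coverslips that never held a cell. There is no detectable distant degradation to account for, so the ordinary under-cell analysis is right.

Threshold the actin image and fill its holes to outline each cell. With the sample names hidden, count the dots inside those outlines. Overlap with actin puncta supports calling them invadopodia. Report the percentage of cells that have any dots, and then divide the total dots by the number of those degrading cells. Compare the lines on both numbers, treating each day as one replicate. If the derivative is consistently lower, you can report that it degrades less.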